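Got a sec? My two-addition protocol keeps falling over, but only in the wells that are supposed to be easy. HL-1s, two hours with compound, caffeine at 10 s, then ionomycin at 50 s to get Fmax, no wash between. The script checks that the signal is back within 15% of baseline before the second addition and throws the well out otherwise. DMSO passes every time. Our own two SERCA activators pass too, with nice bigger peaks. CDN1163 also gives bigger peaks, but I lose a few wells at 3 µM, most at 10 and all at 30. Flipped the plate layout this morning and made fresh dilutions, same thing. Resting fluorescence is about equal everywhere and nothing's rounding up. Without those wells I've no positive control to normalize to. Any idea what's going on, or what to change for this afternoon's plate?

Your CDN1163 wells are most likely still recovering at 50 s. In HL-1s, two hours with CDN1163 can slow the caffeine decay dose-dependently, stretching the half-time from a few seconds to tens of seconds. Caffeine holds the ryanodine receptors open, so recovery depends largely on extrusion through NCX. CDN1163 may slow that, though the mechanism is uncertain. SERCA activation itself needn't, which fits your own activators passing.

To check, overlay the rejected traces with DMSO and your activators, both raw and scaled to peak.

1. If the scaled decay is slower but still falling, as I'd expect, they need longer.
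2. If the scaled decays overlap, the taller peaks simply take longer to reach the cutoff. Waiting fixes that too.
3. If the signal settles on a raised plateau or oscillates, there may be continued calcium entry or release, and waiting may not help. Use a lower dose or try a shorter incubation.

This afternoon, try a few DMSO and top-dose CDN1163 wells first with caffeine alone and record for three minutes, longer if they're still falling. Set the ionomycin time for the whole plate from the slowest recovery, plus a margin. If you can't pilot it, I'd allow four minutes. Include 1, 3 and 10 µM CDN1163, with extra replicates at 3 µM, and sample the late tail less often to limit bleaching.

Normalize peak amplitudes to same-plate DMSO and use CDN1163 only to confirm that the plate responds. Slow clearance may inflate its peak, so calling it 100% could undervalue your compounds. Measure half-decay in every well as an off-target check, and make the 15% rule a flag.

You can probably rescue the earlier plates too. Saturating ionomycin should give the same Fmax whether or not the signal has fully recovered. If the rejected wells reach a stable Fmax comparable to DMSO, reanalyze using the pre-caffeine baseline. Otherwise, use ΔF/F0, again relative to DMSO. Don't report just the surviving CDN1163 wells, since they're probably the weakest responders.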